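A molecular biologist would naturally assume that better subtraction makes a better cDNA library. Prolonging the first hybridization does remove shared sequences more thoroughly, but it leaves so few single strands that the second can stall, giving nothing to amplify.

A metabolic engineer might likewise favour the fastest enzyme for turning an acid into an aldehyde on the way to an alcohol. A slower one sometimes makes more alcohol, possibly because less aldehyde accumulates. Each has improved a stage at the expense of the outcome.

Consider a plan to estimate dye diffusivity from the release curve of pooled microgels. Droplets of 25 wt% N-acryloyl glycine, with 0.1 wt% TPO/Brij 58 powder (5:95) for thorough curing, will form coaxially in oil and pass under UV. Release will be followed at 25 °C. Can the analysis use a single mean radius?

Again one stage is being maximised in isolation, which invites losses elsewhere. The counterpart of long hybridization or high enzyme activity is the powder dose, although its damage occurs at the nozzle. This loading can scatter diameters widely, probably through surfactant-induced jetting. Since release time scales with radius squared, mixed sizes could be mistaken for fast and slow diffusion processes.

A single radius is defensible only after the recipe changes. Begin with the lowest loading that gels, by default 0.001 wt%, and obtain the cure from 25 wt% monomer and about 20 minutes of illumination. Verify conversion by FTIR, measure about 100 particles, and fit one radius only if their coefficient of variation is below 10%.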